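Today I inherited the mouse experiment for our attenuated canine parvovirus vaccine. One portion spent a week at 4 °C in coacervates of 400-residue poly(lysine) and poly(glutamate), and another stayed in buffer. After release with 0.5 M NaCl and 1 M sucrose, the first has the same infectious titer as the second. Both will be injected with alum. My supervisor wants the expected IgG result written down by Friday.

My prediction is lower IgG from the coacervate portion. Equal titers tempt me to write "no difference," but a capsid can still enter cells while its main antibody sites are covered. The leftover chains might do that, or crowd virus off the alum, so I won't count on any adjuvant benefit from them. Support is limited, and I can't name a fold change or a proven cause.

This release mixture can leave droplets, so I'll check by microscopy and assay both phases. I'll also compare antibody binding in solution at equal capsid concentration, and alum adsorption with an alum-free blank.

The deciding test is in mice, at matched antigen and alum doses. To the two planned groups I'll add free virus in release solution, the same with polypeptides, and a polypeptide-only control. From serum dilutions on native virus, I'll report the coacervate-to-free ratio of geometric mean titers. I'll write "preserved" only if its lower confidence bound exceeds a margin we agree on now.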